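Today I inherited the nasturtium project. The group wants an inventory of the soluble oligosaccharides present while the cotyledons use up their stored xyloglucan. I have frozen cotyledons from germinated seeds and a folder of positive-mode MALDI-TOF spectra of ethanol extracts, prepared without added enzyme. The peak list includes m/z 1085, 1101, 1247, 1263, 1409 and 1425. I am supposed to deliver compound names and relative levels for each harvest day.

I see three pairs spaced by 16 Da, and my instinct is to call them three sugars carrying sodium or potassium. But that exchange adds 15.974 Da and an oxygen adds 15.995 Da, which our instrument cannot resolve. Collapsing the pairs might delete half my inventory. The direct evidence for oxidation comes from germinating Arabidopsis seeds lacking α-xylosidase, so I cannot assume it in nasturtium. I need to test this tissue.

I will extract without glycanase, bring the mixture to 70% ethanol, spin it, dry the supernatant and take it up in water. An unmodified standard will go through alongside, to show whether my own handling adds oxygen.

The deciding measurement will be high-resolution negative-mode electrospray after size exclusion in 50 mM ammonium formate with 0.1% formic acid. A pair caused only by metals should give one deprotonated mass, while oxidation should leave the shift intact. My search list must therefore hold both partners: 1061.341 and 1077.336, 1223.394 and 1239.389, and 1385.447 and 1401.442.

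I will fragment any heavier partners I find. An ordinary 4-substituted reducing-end hexose sheds 120 Da, so a 136 Da loss, such as 1077 to 941, would put the oxygen there. For that ion I will also check 131, 149 and 293 for xylosyl branches, and 647 and 353 for backbone cleavage. Anything too weak to fragment stays tentative.

Each form gets its own integral against a reference peak. Sucrose may well change as reserves are mobilized, so I must check its stability before using it. I cannot quote molar proportions without standards, because oxidized sugars may respond more strongly.

I can also respot with excess sodium. Potassium peaks should shrink relative to their lighter neighbors, though partial shrinkage will not rule out a mixture. For now, I will list the lighter peaks as putative sodium adducts and each heavier one as an oxidized sodium adduct, an unmodified potassium adduct, or both.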